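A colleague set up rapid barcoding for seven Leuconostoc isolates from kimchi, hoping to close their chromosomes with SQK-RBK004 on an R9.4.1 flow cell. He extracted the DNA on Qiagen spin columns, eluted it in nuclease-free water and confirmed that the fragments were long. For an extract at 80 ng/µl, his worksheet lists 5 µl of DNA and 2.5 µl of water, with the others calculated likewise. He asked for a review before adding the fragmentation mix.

The worksheet is correct. A 5 µl addition would be a concern for DNA in Qiagen EZ1 elution buffer, which reportedly inhibits this preparation above 2 µl, perhaps because of sodium azide. In that case it would be safer to restrict the volume and accept less DNA. His samples were eluted in water, so they can occupy the entire 7.5 µl if needed. Five microlitres at 80 ng/µl supplies the requested 400 ng, and he should go ahead with the fragmentation mix as planned.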